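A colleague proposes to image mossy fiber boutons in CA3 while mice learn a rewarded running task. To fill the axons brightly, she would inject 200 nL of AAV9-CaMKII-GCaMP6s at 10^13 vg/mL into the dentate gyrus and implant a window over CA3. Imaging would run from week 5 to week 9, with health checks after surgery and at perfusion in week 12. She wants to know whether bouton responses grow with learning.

The injection should be revised. Although the microscope points at CA3, these boutons belong to granule cells, and full-dose GCaMP6s in granule cells is sufficient to cause generalized seizures. She should expect dozens or more per mouse, and some deaths.

The indicator makes granule cells more excitable, which is the leading explanation for the seizures. At the molecular level, it might act by buffering calcium, or its calmodulin might interfere with L-type calcium channels, with neither account clearly ahead. Her remedy does not require choosing between them.

Both of her health checks could look normal. Without an optical implant, seizures cluster at weeks 6–8, in the middle of her imaging, and then mostly subside. With an implanted fiber they can appear at weeks 2–4, and she should be ready for similar timing with a window.

I recommend GCaMP6f. If boutons demand the slow indicator, she should dilute her stock 1:50, to nominally 2 × 10^11 vg/mL, and inject the same 200 nL. Each option nearly eliminates seizures over twelve weeks in adult mice without optical implants. Her first animals must show whether that holds under a window and whether such small structures remain bright enough. Simply swapping the promoter would not assure safety.

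Those animals need video, EEG and EMG for 24–48 hours a week, from week 2 through at least week 10. She can screen the EEG by computing 19–23 Hz power in 5-second windows advanced by 2 seconds, then viewing every excursion beyond 2–3 standard deviations. She should also examine summed fluorescence for a gradual build-up, sharp rise, long plateau and decline, though imaging sessions alone can miss seizures.

Affected mice should be analyzed apart, and untrained controls imaged at the same times after injection. I would approve a GCaMP6f pilot on these terms, and withhold approval for the undiluted GCaMP6s.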